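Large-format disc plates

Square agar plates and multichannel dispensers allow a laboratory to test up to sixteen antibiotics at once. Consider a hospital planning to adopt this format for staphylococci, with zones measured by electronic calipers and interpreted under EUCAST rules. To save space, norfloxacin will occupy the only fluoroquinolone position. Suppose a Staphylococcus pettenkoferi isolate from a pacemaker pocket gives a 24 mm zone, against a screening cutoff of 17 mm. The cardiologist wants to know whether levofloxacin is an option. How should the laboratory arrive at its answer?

The answer should come from a measured levofloxacin minimum inhibitory concentration (MIC). In S. pettenkoferi, levofloxacin-resistant isolates can pass the norfloxacin screen. The two tests agree for most isolates, but a typical zone in this species is about 36 mm, and resistant isolates can give zones in the low to mid 20s. A larger plate and more precise calipers leave that problem in place. It is known in European clinical isolates tested with Bio-Rad discs under EUCAST v15.0, and the same precaution should be assumed necessary with other brands.

The procedure costs one MIC per isolate.

1. Identify the species by MALDI-TOF.
2. Subculture twice on trypticase soy agar with 5% sheep blood at 37°C for 48 hours.
3. Prepare a 0.5 McFarland suspension in 0.9% NaCl.
4. Run levofloxacin broth microdilution alongside the norfloxacin disc test on Mueller-Hinton agar, and record the actual zone diameter.
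5. Interpret an MIC above 1 mg/L as resistant, and one above 0.001 up to 1 mg/L as susceptible at increased exposure.
6. If the isolate passes the screen but is resistant by MIC, a levofloxacin gradient strip is a workable recheck.

The reason for the misses is unsettled. The species may start with such wide zones that a resistant isolate can lose much of its diameter and still clear the genus-wide cutoff. Alternatively, norfloxacin may detect certain lower-level or mutation-specific resistance poorly in any staphylococcus, in which case the zone might not always shrink noticeably. Measuring levofloxacin directly works either way.

Although 24 mm is small enough to be a warning, zone size is not a validated way to select isolates for an MIC. The hospital should keep standard screening for other staphylococci, send every S. pettenkoferi needing a levofloxacin result to broth microdilution, and answer the cardiologist from this isolate's MIC.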